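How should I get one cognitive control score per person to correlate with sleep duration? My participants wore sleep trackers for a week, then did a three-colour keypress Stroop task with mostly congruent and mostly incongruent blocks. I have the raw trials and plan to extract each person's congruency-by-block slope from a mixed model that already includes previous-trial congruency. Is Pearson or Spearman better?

First establish what that slope measures. Words retrieve their most recent response, even from several trials earlier, and this can produce the whole slope without control or accumulated learning. Previous-trial congruency misses it.

Before filtering, find each word's last occurrence within person and block. Code +0.5 if that response is required now, otherwise −0.5. Drop first appearances and trials with current, previous or last-occurrence errors, then fit with and without this predictor. Published results are mixed, so check your own. If the interaction disappears, neither correlation can be assumed to concern control.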